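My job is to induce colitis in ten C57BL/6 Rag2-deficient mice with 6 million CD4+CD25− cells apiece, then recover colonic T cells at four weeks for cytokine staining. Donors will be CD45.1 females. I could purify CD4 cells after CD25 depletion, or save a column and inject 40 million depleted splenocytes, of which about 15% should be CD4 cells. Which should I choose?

The arithmetic matches, but one route delivers the active cells alone and the other delivers them with company. A dose that works for an isolated population can fail in a mixture, where partners may steer its development, and may manage this only when it is large enough. Seeing the mixture work at a low dose wouldn't reassure me.

The partners here are B cells and the few Foxp3+ cells that carry no CD25. Ten million of the former, with the latter at about 1% of CD4 cells, are enough to let 6 million conventional cells regenerate a protective regulatory pool. At 2–3 million conventional cells, that protection fails. Skipping the column could therefore have me profiling cytokines from healthy colons.

I'll purify. CD4 cells alone remain colitogenic at 6–10 million, whereas depleted whole spleen can go from causing disease at 20 million to preventing it at 40 million. Before injection I'll stain for CD4, CD25, Foxp3 and CD19 to verify the dose and the removal of B cells. On day 28, I'll fix a piece of each colon for histology before digesting the rest. Should purification prove impractical, my fallback is 20 million splenocytes, accepting half the T cells.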